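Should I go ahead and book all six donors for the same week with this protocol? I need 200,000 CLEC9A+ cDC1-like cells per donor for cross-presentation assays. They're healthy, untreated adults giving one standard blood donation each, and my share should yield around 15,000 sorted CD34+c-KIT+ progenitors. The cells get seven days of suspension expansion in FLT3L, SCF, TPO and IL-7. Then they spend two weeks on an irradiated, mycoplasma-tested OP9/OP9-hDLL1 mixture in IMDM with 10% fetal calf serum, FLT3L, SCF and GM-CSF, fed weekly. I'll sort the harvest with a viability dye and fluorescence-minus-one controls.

Getting 200,000 cells from 15,000 means recovering about thirteen sorted cDC1-like cells per starting progenitor, and more before sorting losses. The culture is sensibly built for that purpose. FLT3L and Notch ligand favor cDC1 development, irradiation limits feeder overgrowth, and the mycoplasma testing and staining controls deal with familiar sources of failure. Fifteen thousand progenitors is also a plausible share of one donation.

What the arithmetic depends on is how much each of those progenitors can produce. CD34+c-KIT+ describes a surface phenotype, and cells bearing it behave differently depending on their source. Cord blood progenitors generally expand much more vigorously than the ones circulating in untreated adults, and mobilized collections can compensate with sheer numbers. You have neither advantage. Adult circulating progenitors also include many biased toward erythroid and other fates, so only part of your input will make dendritic cells. If your expected yield comes from cord blood or mobilized cultures, it may not carry over.

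For illustration, tenfold expansion followed by two recovered cDC1 per expanded cell gives 300,000, while threefold expansion followed by one per two cells gives about 22,000. Nothing you've described tells me which is closer, and donors will differ as well. The target may be reachable, but booking everyone together means learning the answer three weeks after all six donations are spent, with those people unable to give again for roughly two months or more.

I wouldn't book all six yet. Take two donors through the exact protocol first, at the real starting number, and count live CLEC9A+ cells after the final sort. If both comfortably exceed 200,000, book the other four together and keep the first two as part of the study. If either is marginal or short, use the lower yield per progenitor to work out the input you need, and arrange a larger share or leukapheresis before bringing in the rest. That costs about three weeks and protects four of your six donations.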